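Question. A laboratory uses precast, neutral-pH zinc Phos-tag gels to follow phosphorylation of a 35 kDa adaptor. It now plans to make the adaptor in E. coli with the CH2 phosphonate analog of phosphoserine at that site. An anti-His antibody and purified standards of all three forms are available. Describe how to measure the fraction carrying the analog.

Model answer. The quantity wanted belongs to a mimic, whereas all the laboratory's experience concerns the natural group. Resemblance in a protein's function does not ensure resemblance in a separation, and a single chemical constant may not even predict the order of bands. Here, reasoning from the phosphonate's higher second pKa would suggest a long run and a search between serine and phosphoserine. That could miss the product and make a good preparation look poor.

In fact the analog can migrate much more slowly than either form, and its band can become diffuse by the time those two separate. The explanation is unknown and the evidence comes from one gel system, so this must be checked on the precast gels.

Run the three standards for several durations, starting well short of the phosphorylation protocol. Adopt the earliest at which the analog is compact and clear of the others, allowing serine and phosphoserine to co-migrate. Then run samples grown with and without analog, and transfer the entire resolving gel. If the standard does run highest, score the matching, analog-dependent band as upper / (upper + lower).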